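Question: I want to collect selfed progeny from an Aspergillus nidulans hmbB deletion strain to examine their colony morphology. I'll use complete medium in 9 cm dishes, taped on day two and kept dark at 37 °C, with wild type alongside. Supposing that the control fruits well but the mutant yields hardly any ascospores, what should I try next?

Best answer: Your control would only establish that the method suits wild type. Related subjects can have different working ranges, and one tested outside its range looks less capable than it is. There's an antibody that blocks the human protein BAK after incubation on ice but needs warmth to block mouse BAK, which it binds more slowly. The human control works perfectly and reveals nothing about this.

Your equivalent of the ice is the taped plate, and it could persuade you that progeny are unobtainable. Adding tape won't help, nor will just removing it. This mutant apparently prefers an intermediate oxygen supply, though that explanation is inferred.

Try 40–45 mL of agar per dish, unsealed from the start, and pick the few normal-sized cleistothecia around the colony's edge. Spores take four to six weeks to become plentiful, but viability drops from roughly 1% at two weeks to below 0.1% at four and zero at six. As you need living progeny, harvest at two and four weeks, pooling bodies to plate at least 100,000 spores.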